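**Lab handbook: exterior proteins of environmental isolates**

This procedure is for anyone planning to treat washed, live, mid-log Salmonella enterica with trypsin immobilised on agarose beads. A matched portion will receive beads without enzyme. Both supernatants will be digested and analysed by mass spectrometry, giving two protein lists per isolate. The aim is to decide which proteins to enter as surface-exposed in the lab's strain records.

Compare known secreted proteins between the lists before subtracting anything. With soluble trypsin, live Salmonella enterica yields FlgM and, in some strains, Sip proteins that go undetected in digested controls. Whether beads do the same has to be checked. If they do, subtraction will record secreted proteins as exposed regardless of where they are.

1. **Divide one washed culture.** A shared starting culture keeps the portions comparable. Suspend each in 1 mL phosphate-buffered saline (PBS).
2. **Incubate for 15 minutes at 37°C with trypsin beads or plain beads.** The soluble procedure uses 2 µg trypsin, so take comparable activity as a starting point.
3. **Spin out cells and beads, then filter at 0.2 µm.** This keeps cells out of the long digest.
4. **Digest both supernatants.** Mix 0.5 mL of each with 0.5 mL PBS and 2 µg fresh soluble trypsin for 20 hours at 37°C. Intact proteins need cutting for identification, although this step does not guarantee an equivalent control.
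5. **Pass each digest through a 10 kDa spin filter.** This removes trypsin. Analyse the flow-through by mass spectrometry.
6. **Sort hits into surface-anchored, secreted and cytoplasmic groups.** Ribosomal proteins and elongation factor Tu flag possible lysis.
7. **Compare the secreted group for every isolate.** This is the deciding step, and it needs repeating because the pattern with soluble trypsin varies by strain.
   - If recovery is similar, use the control normally for those proteins.
   - If both lists lack them, confirm that the isolate secretes them, since the check is otherwise uninformative.
   - If they appear only with enzyme, do not use subtraction to assign location.
8. **Record what the evidence supports.** Enter enzyme-only secreted proteins as showing protease-dependent recovery. Enter a candidate as surface-exposed once an independent method, such as flow cytometry of antibody-stained intact cells, confirms it.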